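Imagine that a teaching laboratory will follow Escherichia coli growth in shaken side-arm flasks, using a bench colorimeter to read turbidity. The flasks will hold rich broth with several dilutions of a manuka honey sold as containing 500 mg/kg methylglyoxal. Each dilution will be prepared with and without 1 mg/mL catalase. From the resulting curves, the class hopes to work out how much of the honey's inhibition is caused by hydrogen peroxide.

Question 1. Why might the difference between each pair of flasks misrepresent peroxide?

Answer. Catalase at 1 mg/mL usually gives partial relief from the growth delay caused by reagent methylglyoxal (MGO). Counting everything it removes as peroxide could therefore overstate peroxide's role in an MGO-rich honey. The effect is known from absorbance growth curves in rich broth, so the class should expect it in flasks and check for it. Its occurrence within real honey has not been established. A flask with catalase alone cannot reveal it, having no MGO delay to shorten.

Question 2. What should the class set up and measure?

Answer. Prepare honey dilutions spanning 1–32% w/v and, most importantly, a matching series of reagent MGO. Each 1% of this honey corresponds to 5 mg/L, so 8% honey is paired with 40 mg/L. Run both series in replicate, with and without catalase, and include untreated, catalase-only and sugar-only flasks. Keep volume and shaking the same throughout.

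Inoculate at 1,000 CFU/mL and read hourly for 24 hours, at or near 595 nm. Record the time to 10% of maximal absorbance, since delayed cultures usually reach normal density eventually. Delay is the extra time relative to the untreated flask. Use doses that postpone growth without preventing it.

Question 3. How should the answer be calculated and reported?

Answer. Let A be the hours catalase removes from the honey delay and B the hours it removes from the matched MGO delay. If B lies within replicate scatter, there is nothing to subtract. If it is larger, try a range for peroxide from A − B, or zero if that is negative, up to A.

This correction has not been validated. It supposes that delays add and that reagent MGO acts like MGO in honey, although manuka potency does not strictly track MGO content. The controls also detect the rescue without identifying its cause. The class should present B beside the honey result, give the range as provisional, and describe A as an upper estimate.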